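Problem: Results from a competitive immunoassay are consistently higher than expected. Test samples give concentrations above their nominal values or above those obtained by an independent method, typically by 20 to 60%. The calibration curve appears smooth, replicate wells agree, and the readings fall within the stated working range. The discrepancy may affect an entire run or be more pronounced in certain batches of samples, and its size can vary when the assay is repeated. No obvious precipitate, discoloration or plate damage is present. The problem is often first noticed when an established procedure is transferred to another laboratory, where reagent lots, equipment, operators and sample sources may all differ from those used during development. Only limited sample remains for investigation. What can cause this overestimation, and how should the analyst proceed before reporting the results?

In a competitive assay, anything that lowers sample signal relative to the standards reads as extra analyte. The likeliest causes are these:

- Matrix mismatch is the first suspect when batches differ. Salt, pH, solvent or detergent can suppress binding, so dilute further or prepare standards in matching blank matrix. Match any preservative too, since thimerosal can lower the maximum signal and change the slope in some assays, possibly by affecting the coating antigen or antibody.
- Weak calibrators, through degradation, adsorption or preparation error, inflate a whole run despite a smooth curve. Prepare fresh standards from an independent stock, and check units and dilution factors.
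- Timing or temperature drift produces variable bias. Equilibrate reagents, load quickly and intersperse controls.
- Cross-reacting metabolites or degradation products add apparent analyte, and require cleanup or a more selective method.

Hold the results and troubleshoot first without using sample. On one plate, compare old and fresh standards, blank matrix, spiked matrix, and an identical control loaded first and last. Disagreement between standards implicates the calibrator, a positive blank or excess recovery implicates the matrix, and unequal controls indicate drift. If the matrix changes the curve's plateau or slope, read each formulation against its own matched standard, diluted identically.

Then use one small sample aliquot for three serial dilutions. Corrected concentrations that fall and level off suggest matrix interference, although good linearity does not exclude cross-reactivity. If the cause remains unclear, exchange reagents and controls with the originating laboratory.

Report after a corrected run meets predefined criteria, typically 80 to 120% recovery, rather than applying a correction factor. Reserve enough sample for confirmation by an independent method such as LC-MS.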